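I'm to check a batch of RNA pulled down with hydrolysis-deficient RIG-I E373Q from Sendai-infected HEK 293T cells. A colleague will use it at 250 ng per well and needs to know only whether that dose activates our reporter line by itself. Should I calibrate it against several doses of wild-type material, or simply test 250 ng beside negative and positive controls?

This material was selected by a limited amount of protein facing rival ligands, so the commoner ligand may have excluded the rarer. A second drug can similarly slow another's export through the transporter OCT1, possibly by occupying its inner face. With E373Q, host RNA probably displaces viral RNA, leaving essentially no activity where dilution would predict a third.

That would matter if I were inferring viral capture from yield. But my colleague is asking what this batch does at this dose. Any displacement is already reflected in the tube's contents, and can't make a direct test of them misleading.

The single dose is enough. I'll transfect 250 ng in replicate wells under my colleague's conditions, confirm that the positive control responds, and report whether the batch exceeds the negative control.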